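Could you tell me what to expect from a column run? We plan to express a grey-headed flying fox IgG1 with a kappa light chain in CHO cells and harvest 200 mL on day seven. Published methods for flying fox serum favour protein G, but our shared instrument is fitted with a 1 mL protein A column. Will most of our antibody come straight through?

I wouldn't assume so. Your forecast rests on how a mixture behaves, and you will be loading a single kind of molecule. A bulk measurement mostly reflects the abundant components, so any one member can behave quite differently without showing in the total.

Serum may hold several IgG subclasses, each with its own resin preference, while your cells will make only IgG1. Going by serum could lead you to write off a column that works and buy one you don't need.

In the black flying fox, recombinant IgG1 purifies on both protein A and protein G, despite the preference of flying fox serum for G. The mix of subclasses is a plausible explanation, though untested. For your species, binding is only a prediction, and it should come from your own Fc.

Align that Fc with human IgG1 and inspect the protein A contact residues at the CH2–CH3 junction. If they are largely conserved, even with a few substitutions, try the column. Load clarified supernatant below capacity, wash in 25 mM Tris, 25 mM NaCl, pH 7.4, and elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralising promptly. Compare the heavy chain in the load, flow-through and eluate, and move to protein G if substantial intact antibody stays unbound.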